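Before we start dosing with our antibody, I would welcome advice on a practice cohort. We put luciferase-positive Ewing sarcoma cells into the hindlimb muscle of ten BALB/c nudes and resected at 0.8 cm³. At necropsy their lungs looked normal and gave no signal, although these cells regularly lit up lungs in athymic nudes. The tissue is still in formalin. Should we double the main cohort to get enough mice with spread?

Section those lungs first. Around half may contain micrometastases, because this host can keep Ewing deposits too small to glow without evidently making them rarer. Doubling the cohort would not make them visible.

Examine regularly spaced hematoxylin and eosin levels from all ten, confirming uncertain foci with a human tumor marker. This check matters because the evidence is thin and other laboratories' findings vary.

If deposits are there, score and power the antibody experiment on histological incidence. For 60% versus 30%, allow about 42 evaluable mice per arm.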